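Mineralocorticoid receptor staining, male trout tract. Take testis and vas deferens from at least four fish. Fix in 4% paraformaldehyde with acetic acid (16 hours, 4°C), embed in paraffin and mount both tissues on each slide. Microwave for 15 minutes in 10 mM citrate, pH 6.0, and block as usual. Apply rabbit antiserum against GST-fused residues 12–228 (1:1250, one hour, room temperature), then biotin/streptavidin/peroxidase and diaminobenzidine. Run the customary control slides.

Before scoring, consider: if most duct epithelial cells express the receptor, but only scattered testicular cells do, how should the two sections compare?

I start with what the processing does to the tissue. Paraformaldehyde masks some epitopes, and acetic acid and paraffin processing extract some material, but citrate heating usually restores access, and an antiserum against more than 200 residues has many epitopes available. To reverse the comparison, these steps would have to suppress the duct signal selectively. That seems unlikely with identical fixation and both tissues sharing a slide.

Then I ask what could turn brown without the receptor. Microwaving can expose endogenous biotin to streptavidin, and the haemoglobin in nucleated trout red cells can oxidise diaminobenzidine, mimicking scattered positive cells. Routine peroxidase blocking should deal with the red cells, and a slide lacking primary antibody would reveal either source. Background would have to be strong and widespread in the testis to erase the expected difference, and nothing here suggests that. I would add an avidin/biotin block only if that control stained.

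The antiserum itself could stick to fixed tissue or contain antibodies against the GST carrier. At 1:1250 for an hour after blocking, general sticking should be weak, and a normal or preimmune serum control would show it. The usual carrier is schistosome GST, which is distant from the trout enzymes, so strong cross-reaction is also unlikely. Absorbing with GST alone and with the fusion protein would resolve any suspicious pattern.

I therefore expect the vas deferens to show a nearly continuous brown epithelial lining, with nuclear or cytoplasmic staining or both, while the testis shows scattered positive cells among largely unstained tissue. The controls should be essentially blank. I would score the fraction of positive cells, which should be much higher in the duct epithelium, although an individual positive testicular cell may be just as dark.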